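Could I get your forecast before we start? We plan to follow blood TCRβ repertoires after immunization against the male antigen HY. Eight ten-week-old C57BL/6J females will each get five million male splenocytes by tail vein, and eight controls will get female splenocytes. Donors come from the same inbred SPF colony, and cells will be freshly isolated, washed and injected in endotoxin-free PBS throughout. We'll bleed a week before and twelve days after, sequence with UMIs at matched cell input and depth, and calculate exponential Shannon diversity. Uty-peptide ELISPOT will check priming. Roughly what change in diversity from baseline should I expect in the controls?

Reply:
The first thing that could move your controls is an antigen in the injection. Female cells from the same inbred colony carry no HY and essentially no other histocompatibility differences. Fresh cells handled in endotoxin-free PBS also bring no culture serum proteins and little innate stimulus. Some will die and be cleared, but that should not drive clonal expansion large enough to alter blood diversity.

The donor T cells themselves will persist, so they deserve a quick calculation. Five million splenocytes contain roughly one and a half million T cells, of which only a fraction will settle among the recipient's tens of millions. They should make up a few percent at most, and a full lymphoid compartment gives them no reason to proliferate. At matched input, they mostly replace one set of rare naive sequences in your sample with another.

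Then there are the nineteen days between bleeds. Your mice go from about nine to nearly twelve weeks old, with thymic output continuing throughout. The large clonal expansions of old age are many months away, and SPF housing makes an intervening infection unlikely. A modest baseline bleed removes very little of the total T cell pool, and any redistribution from handling or injection should have settled long before day twelve.

That leaves sampling. Two bleeds from one mouse will share rather few naive clonotypes, but exponential Shannon diversity depends on the distribution of frequencies, regardless of which sequences occupy it. With so many rare clones, the value will largely track the number of T cell molecules recovered, which your matched input, depth and UMIs should keep comparable. Remaining differences in recovery will add scatter without a preferred direction.

I would expect essentially no change in the controls, with a group mean within about ten percent of baseline and individual mice perhaps twenty percent either way. I am confident about the absence of a meaningful biological shift, and less sure of the exact scatter. Run it as planned.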